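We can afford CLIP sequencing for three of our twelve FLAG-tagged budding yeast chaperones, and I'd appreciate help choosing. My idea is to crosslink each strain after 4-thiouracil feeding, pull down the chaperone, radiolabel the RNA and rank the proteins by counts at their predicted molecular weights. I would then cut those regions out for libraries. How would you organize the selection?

Before ranking anything, overlay each autoradiograph with a FLAG blot of the same membrane and score every tagged species. Accept label at or just above a band only if untagged and no-UV lanes lack it. Your ranking would drop a chaperone whose label sits solely on a minor, slower form. That happens with Cyp4, though nobody can generalize from one protein's unquantified gels.

For extra bands, especially faster ones, compare lysis directly in denaturant with a lysate time course. A growing band probably reflects handling, so try protease inhibitors and keep that chaperone in contention. Where label matches no FLAG band, repurify under denaturing conditions first.

Why would only a minor form light up? The cause is unsettled. It might be the only form that binds, or an SDS-stable complex with a binding partner. Labeling efficiency also matters, perhaps through kinase access, and a barely labeled region can still give CLIP reads.

Choose your three from chaperones with any convincingly labeled species, and cut that region and the main-band region for separate libraries.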